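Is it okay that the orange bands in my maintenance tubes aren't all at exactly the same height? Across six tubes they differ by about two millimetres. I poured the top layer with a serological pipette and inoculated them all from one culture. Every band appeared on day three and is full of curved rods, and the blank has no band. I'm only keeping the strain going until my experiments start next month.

Yes, that's fine. Two millimetres is ordinary variation for hand-poured tubes. The cells grow where iron from below meets oxygen from above, and small differences in top layer volume, the plug or cap tightness shift that point. Bands that all appear on day three, are full of curved rods and are absent from the blank are just what a healthy culture should give you, so there's no need to change how you pour.

To carry the strain through to next month:

1. Keep your current transfer schedule, or use every one to two weeks if you haven't settled on one. Take material from a sharp, young band, whatever its height.
2. Inoculate two or three tubes and a blank each time, which is plenty for maintenance.
3. Keep the previous set at 4°C until the new one has banded, so that one bad batch of medium can't cost you the strain.
4. Make a fresh transfer four or five days before the experiments, so that you start with actively growing cells.

If you'll need a new batch of your iron source for the experiments, try it in a couple of these maintenance tubes first, since batches can differ and this is a convenient time to find out.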